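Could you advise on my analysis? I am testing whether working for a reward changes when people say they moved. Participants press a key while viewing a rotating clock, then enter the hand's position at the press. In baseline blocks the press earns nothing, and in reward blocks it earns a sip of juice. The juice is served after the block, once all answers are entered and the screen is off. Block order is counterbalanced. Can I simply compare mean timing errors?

Yes. Means become ambiguous when an action and an outcome both occur while the clock is being watched. People can then report the wrong one, shifting averages by roughly the error rate times the delay, and trial-level mixture modeling is needed. Your juice arrives after every answer is in, so each trial offers just one event to time.

Subtract each participant's mean baseline error from their mean reward-block error. Test those differences against zero, and give the average with its confidence interval as the effect of reward on reported action time.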